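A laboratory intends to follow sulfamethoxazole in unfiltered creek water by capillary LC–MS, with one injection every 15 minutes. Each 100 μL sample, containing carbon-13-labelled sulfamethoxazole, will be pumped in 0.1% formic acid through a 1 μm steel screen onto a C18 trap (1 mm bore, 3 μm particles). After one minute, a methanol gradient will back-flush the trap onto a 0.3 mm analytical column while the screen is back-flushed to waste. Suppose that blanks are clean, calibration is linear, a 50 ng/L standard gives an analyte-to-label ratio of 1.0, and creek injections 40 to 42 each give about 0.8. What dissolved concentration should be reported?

Let's follow the drug from the creek. Some is dissolved and some sits on particles, which stop at the screen. Could the acidic carrier strip that bound portion and inflate our dissolved result? Sulfamethoxazole is polar, mostly anionic at creek pH, and sorbs weakly. Taking a rough partition coefficient of 10–100 L/kg and 100 mg/L of suspended solids, we get only 0.1–1% bound. We would need grams of solids per litre, or much stronger binding, to shift the answer appreciably.

Next we reach the screen and trap, which have handled about forty injections. Could accumulated silt or organic matter hold drug back, or release it later? The screen is back-flushed every cycle, the solids carry little drug, and the clean blanks argue against carryover. Any drug lost to deposits, or through a fouled trap during loading, is accompanied by the same fraction of the carbon-13 label. We would lose signal but keep the ratio. A brief spell in dilute formic acid should also neither destroy the drug nor regenerate meaningful amounts from its acetyl metabolite.

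Finally, we pass through the analytical column into the ion source, where creek organic matter may suppress ionisation. The carbon-13 compound coelutes with the analyte, so both are suppressed equally. Agreement among three injections would not prove accuracy alone, but we have no sign of drift and a label that tracks the losses that matter.

With the same label concentration in standard and samples, and a linear calibration with a negligible blank, we calculate 50 ng/L × 0.8/1.0. We should report about 40 ng/L dissolved sulfamethoxazole.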